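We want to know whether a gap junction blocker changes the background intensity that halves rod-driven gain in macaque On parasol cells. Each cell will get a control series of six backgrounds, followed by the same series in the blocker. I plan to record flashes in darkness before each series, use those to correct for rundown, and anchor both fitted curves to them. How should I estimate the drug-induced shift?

Change the anchor first. Your second dark measurement follows light exposure, which can weaken the suppression of small dark responses without appreciable bleaching. That could masquerade as a drug effect.

Collect dark responses only before the first background. Follow stability within each condition using fixed flashes on a recurring background near 0.05 isomerizations per rod per second. Include time-matched vehicle recordings, because the blocker may alter reference gain too. Fit gain against background I for each series as G = Gmax/(1 + I/I0), leaving Gmax free, and compare the halving backgrounds, I0.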